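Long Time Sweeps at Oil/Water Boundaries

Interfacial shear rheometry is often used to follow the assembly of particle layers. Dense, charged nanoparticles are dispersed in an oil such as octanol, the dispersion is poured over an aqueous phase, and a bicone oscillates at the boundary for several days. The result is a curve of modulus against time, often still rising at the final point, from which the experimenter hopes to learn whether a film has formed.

The customary control is to presaturate the oil, but dissolved water may itself aggregate the particles. Even particles repelled by the interface can then sink onto it and keep raising the modulus. Because the evidence for this is indirect, test your own system. Hold dispersions in dry, partly wet and saturated oil, and dry oil over buffer, matching the run's duration, depth and vessel material. Monitor haze and supernatant concentration. If water promotes settling, start dry and interpret only readings preceding appreciable deposition. Check adsorption separately by comparing pendant drop tension with a particle-free blank.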